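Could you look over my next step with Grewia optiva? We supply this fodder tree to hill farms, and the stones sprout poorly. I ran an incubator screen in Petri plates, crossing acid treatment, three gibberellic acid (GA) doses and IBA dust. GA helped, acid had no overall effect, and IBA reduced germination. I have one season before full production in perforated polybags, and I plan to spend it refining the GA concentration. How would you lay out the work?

Spend that season in the polybags, with acid and IBA still included. Refining GA alone could perfect a treatment that does nothing once the stones are in watered soil. Steps that seem worthless or damaging on plates can belong to the best nursery recipe. I know of this in only one species, so let your bags decide.

First, split the acid results by whether IBA was present, since opposite effects can cancel. Pick your GA dose from the plates, and calibrate acid exposure for Grewia.

Next, allot about 70 stones apiece to no treatment, acid, GA, IBA, acid with GA, and all three. Always finish the acid step, including neutralizing, washing and drying, before hormones touch the seed. Follow with the GA soak, let the stones dry, and dust last.

Have the staff use their ordinary soil and watering, and record emergence for no less than two months. Analyze surviving seedlings per stone binomially, adding a treatment-by-setting interaction when you include the plates. Remove a step only if the bags show you can spare it.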